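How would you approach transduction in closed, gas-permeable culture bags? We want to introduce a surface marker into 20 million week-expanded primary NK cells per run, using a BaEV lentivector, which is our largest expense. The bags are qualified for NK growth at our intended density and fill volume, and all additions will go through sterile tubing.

Oxygen supply tends to dominate discussions of bags, but your qualification settles it. Conditions approved for growth have not thereby been shown to suit delivery, though. Particles must engage cells across a fluid, whose consistency may influence how long they remain in touch.

Filling your bags with ordinary medium, about 0.8 centipoise (cP), could therefore waste costly vector. In small wells, methylcellulose at 3 cP multiplies BaEV reporter transduction roughly five to eight times with no detected harm, surpassing commercial enhancers and making them redundant. Your envelope has the abundant receptors that this seems to require, but closed systems are untested.

Check it in small bags of the same material and fill depth. Calibrate a sterile 3% methylcellulose stock at 37°C, and compare unthickened medium with final viscosities of 2, 3 and 4 cP, counting tubing flushes in the volume. Thicker is not necessarily better. Use matched donors, 100 U/mL IL-2 and subsaturating vector, and wash at 24 hours. Scale up the thickened process only if it yields more viable marker-positive cells around day nine.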